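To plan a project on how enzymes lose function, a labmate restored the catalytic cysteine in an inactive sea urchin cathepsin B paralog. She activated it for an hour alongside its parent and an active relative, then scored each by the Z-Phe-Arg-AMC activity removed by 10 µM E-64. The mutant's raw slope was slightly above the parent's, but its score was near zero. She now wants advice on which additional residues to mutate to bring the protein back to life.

Counting only E-64-sensitive activity is customary, but it scores an active, resistant enzyme as dead. The paralog's remaining substitutions may weaken inhibitor binding, and an hour of activation may let a revived enzyme consume itself. Her next mutations could be aimed at a problem she has already solved.

Before ordering primers, she should retest the single mutant. Process it and the parent identically on immobilized pepsin at pH 4 and room temperature, taking several samples within the first five minutes and a few later. Quench with 10 µM pepstatin A, pellet the beads and read at once. Compare total blank-subtracted initial slopes, then vary enzyme concentration at the best time.

One substitution suffices if cleavage is repeatable, follows processing and concentration, and is absent from both a pepsin-only mock and a parent shown by gel to be processed and intact. Confirm with a protein substrate in pepstatin. Record inhibition and probe labeling as separate properties.

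Little is known about how often revived paralogs behave this way. Further mutations to obtain activity become reasonable if this prompt comparison is also negative.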